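When a score goes up, how many things could have raised it? Brain imagers use an index called ALPS to estimate water movement along the spaces around blood vessels. Nerve fibres running in the same direction add to the signal, so a brain with more crossing fibres seems to move water more freely there.

Psychologists score how well people learn to ignore a place where distractions often appear. Easily distracted people have more to suppress, and tend to score higher. Learning then gets the credit for associations that belong to distractibility.

Both numbers have a second ingredient, and whoever has more of it seems to have more of the property on the label.

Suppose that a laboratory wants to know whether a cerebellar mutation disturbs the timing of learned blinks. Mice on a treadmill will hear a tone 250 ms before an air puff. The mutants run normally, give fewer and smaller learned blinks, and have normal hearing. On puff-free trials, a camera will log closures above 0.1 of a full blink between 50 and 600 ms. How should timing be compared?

These groups also differ in something that feeds the score. When real events are scarce, accidental ones weigh more heavily in an average. Small, randomly timed lid movements clear the cutoff and join the signal, as crossing fibres do, while learning strength, like distractibility, determines whose score is most affected. The mutants' latencies will scatter and drift toward mid-window. If a fifth of detections were evenly spread accidents, a 150 ms onset would read as 185 ms with no fault in timing.

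The laboratory should therefore include each trial's amplitude in its main model, alongside group and session, allowing for repeated measures and fitting onset and peak separately. It should plot amplitude against latency, looking for scattered small movements and confirming that the groups overlap in size. Since adjustment can hide a real effect, it should show the unadjusted estimate too, and claim a timing deficit only if the difference persists among large blinks of similar size.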